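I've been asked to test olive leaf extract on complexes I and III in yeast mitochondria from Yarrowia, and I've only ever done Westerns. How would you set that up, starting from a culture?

I'd make mitochondrial membranes and run two absorbance assays, practicing without extract first. Grow 500 mL in YPD at 28 °C with vigorous shaking to late log phase. Wash the cells, then break them with 0.5 mm glass beads in cold 0.6 M sorbitol, 20 mM HEPES, pH 7.4, 1 mM EDTA and PMSF. Spin at 2,000 g for ten minutes, then spin the supernatant at 40,000 g for an hour. Resuspend, measure protein and freeze aliquots at minus 80.

Assay at 30 °C in 50 mM phosphate, pH 7.4, with 1 mM KCN (never acidify it). For complex I, follow 340 nm with 100 µM deamino-NADH, 60 µM decylubiquinone and about 5 µg protein per well. Deamino-NADH avoids Yarrowia's alternative NADH dehydrogenase. Subtract wells containing 10 µM rotenone.

For complex III, follow 550 nm with 50 µM each of cytochrome c and freshly reduced decylubiquinol, starting with 1 µg protein. Subtract wells containing 2 µM antimycin. Adjust protein until both assays are linear for two minutes.

Then try 1 to 300 µg/mL extract in triplicate, with matched solvent, on three preparations. Olive polyphenols reduce cytochrome c directly and absorb at 340 nm, so give every dose its own inhibitor and membrane-free blanks. Even then, side reactions competing for substrate may mimic complex III inhibition, so plot the total rate, antimycin rate and their difference against dose. A falling total with steady background supports inhibition, while a steady total with rising background suggests interference. If that background rises or swamps complex III, measure oxygen consumption on succinate without cyanide, which tests complexes II to IV together.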